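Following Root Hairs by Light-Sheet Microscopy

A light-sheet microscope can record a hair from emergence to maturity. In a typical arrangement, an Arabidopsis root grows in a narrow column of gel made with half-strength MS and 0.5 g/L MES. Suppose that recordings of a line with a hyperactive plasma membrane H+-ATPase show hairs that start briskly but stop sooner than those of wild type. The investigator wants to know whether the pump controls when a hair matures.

The mounting gel must first be excluded as the cause. Protons exported by the root accumulate around it, and 0.5 g/L MES is too little to hold the pH against an activated pump. Because external acidity curtails hair growth, a line capable of making longer hairs may make shorter ones. Finer time resolution cannot remove this effect.

Prepare two mounting gels, one standard and one containing 10 mM MES in total (2.13 g/L of the monohydrate). Adjust each to pH 5.7 with KOH, preferably equalising potassium. Grow both genotypes in both gels and record seedlings of equal age. Follow about ten hairs per group, drawn from several roots, until growth ends, allowing eight to ten hours. Extract rate, duration and final length, and test each for a genotype-by-buffer interaction with seedlings as replicates.

A deficit that is lost or reversed in the stronger buffer implicates acidification of the gel. It does not establish wall loosening, since pH also affects nutrient uptake. No optimal MES concentration is known, so check spare mounts with a pH indicator and increase the buffer if necessary, provided wild type still grows normally.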